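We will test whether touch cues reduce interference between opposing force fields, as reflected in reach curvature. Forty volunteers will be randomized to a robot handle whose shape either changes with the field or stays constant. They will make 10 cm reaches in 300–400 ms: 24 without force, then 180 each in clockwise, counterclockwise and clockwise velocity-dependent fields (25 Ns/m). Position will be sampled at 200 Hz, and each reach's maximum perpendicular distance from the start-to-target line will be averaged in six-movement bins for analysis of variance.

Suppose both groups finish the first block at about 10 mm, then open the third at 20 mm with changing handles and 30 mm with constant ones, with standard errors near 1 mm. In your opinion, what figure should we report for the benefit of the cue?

Report a benefit of 10 mm less peak deviation at the start of the third block, with a 95% confidence interval of roughly 7 to 13 mm. Two independent standard errors near 1 mm give a standard error of about 1.4 mm for the difference, so the effect is well clear of the noise.

The groups were randomized and finished the first block at the same level, so adjusting for earlier performance leaves the estimate unchanged. The constant-handle group worsened by 20 mm on returning to the clockwise field, and the changing-handle group worsened by 10 mm. You can therefore add that the cue roughly halved the deterioration, measured from the end of the first block. The raw deviation fell by one third, but that percentage includes the 10 mm of error both groups had before any opposing field was introduced.

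One might wonder whether averaging six movements blurs the effect, since people begin relearning within a few reaches. It may make the figure somewhat different from the gap on the very first reach, but both groups are averaged over the same early window, when interference is strong. It simply defines what the estimate refers to.

A suitable sentence would be: “Changing the handle with the field reduced peak deviation over the first six movements of re-exposure by 10 mm (approximate 95% CI, 7 to 13 mm), about half the increase seen with a constant handle.”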